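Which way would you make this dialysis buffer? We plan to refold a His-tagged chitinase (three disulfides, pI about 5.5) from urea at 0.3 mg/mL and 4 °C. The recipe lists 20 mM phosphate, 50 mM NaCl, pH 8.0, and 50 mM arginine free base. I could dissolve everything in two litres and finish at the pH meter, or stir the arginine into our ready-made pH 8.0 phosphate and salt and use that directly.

Those routes differ in whether an ingredient is allowed to move the pH. Whenever a supplement outweighs the buffering, the number in the recipe may describe only the starting solution. If the recipe owes some of its success to where the pH ends up, enforcing the printed number can make it fail.

Your first route gives pH 8, and your second gives roughly 10–10.5. One three-disulfide chitinase refolds in the alkaline version and aggregates in the corrected one, probably because high pH strengthens repulsion between molecules and lets wrong disulfides exchange faster. That is a qualitative finding for one enzyme, but it means that the apparently more careful route could cost you the batch.

Take the second route, adding 17.42 g of free base for two litres. Write down the pH at 4 °C and add no acid to the main stock. Before using all your protein, titrate one portion to pH 9 and another to pH 8 with HCl, and run a small bag in each of the three. Use fresh urea and keep the baths cold, since alkali encourages chemical damage. After 16 hours, and 6–12 more in fresh buffer, spin the samples and assay at a common pH. Choose by total activity, because a clear solution can still hold misfolded enzyme.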